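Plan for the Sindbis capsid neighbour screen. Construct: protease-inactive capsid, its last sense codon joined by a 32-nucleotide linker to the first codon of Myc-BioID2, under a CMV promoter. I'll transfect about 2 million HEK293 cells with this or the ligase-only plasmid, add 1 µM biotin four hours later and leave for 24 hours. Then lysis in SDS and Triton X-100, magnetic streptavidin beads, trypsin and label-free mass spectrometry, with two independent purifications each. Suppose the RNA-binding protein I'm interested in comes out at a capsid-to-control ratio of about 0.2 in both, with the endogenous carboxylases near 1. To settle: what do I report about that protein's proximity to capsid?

Let's follow the signal from the plasmid. CMV drives the transcript, and a ribosome translates capsid, whose inactive protease should leave it attached to whatever follows. Then the ribosome crosses 32 nucleotides, which is ten codons with two bases left over. It enters Myc-BioID2 out of frame and will probably soon meet a stop. As described, we make capsid with a nonsense tail, with no Myc tag and no ligase. Stray downstream initiation might supply a little free enzyme, but that would say nothing about capsid's neighbours.

We might worry that fusion impairs folding or ligase activity, but that only becomes relevant once a fusion is made. Here the frameshift removes essentially all of it.

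Next we add biotin. In the control, functional free BioID2 labels accessible proteins, including our RNA-binding protein. In the capsid sample, that protein gets little or no label, however close to capsid it sits. SDS then breaks up complexes, so unlabelled partners wash away and only background binding remains on the beads. Dividing that background by real control labelling can easily give 0.2, and will do so in both purifications.

The carboxylases take a different route, because the cell's own holocarboxylase synthetase biotinylates them. Their ratio near 1 tells us that input, capture and digestion were comparable, but cannot show that BioID2 worked.

So we report that this experiment is uninformative about proximity. The 0.2 is not evidence of exclusion from capsid or of a lack of interaction, and most likely reflects a missing ligase. We should sequence the junction, rebuild with a 30- or 33-nucleotide linker lacking in-frame stops, and confirm a full-length Myc-reactive fusion of roughly 58 kDa and biotin-dependent labelling on a streptavidin blot. Then we repeat the screen against a control with similar ligase activity.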